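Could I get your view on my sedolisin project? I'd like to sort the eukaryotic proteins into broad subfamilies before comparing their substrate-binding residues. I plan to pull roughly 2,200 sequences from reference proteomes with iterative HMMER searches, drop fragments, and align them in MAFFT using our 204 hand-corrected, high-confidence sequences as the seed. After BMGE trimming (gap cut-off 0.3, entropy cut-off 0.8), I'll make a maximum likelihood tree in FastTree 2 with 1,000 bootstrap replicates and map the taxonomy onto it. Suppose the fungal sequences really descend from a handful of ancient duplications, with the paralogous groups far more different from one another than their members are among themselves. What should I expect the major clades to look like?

Let's ask what the tree responds to: shared substitutions in the columns that survive trimming. It knows nothing about taxonomy. If the duplications preceded the fungal lineages splitting, a protein will resemble its counterpart in another fungus more than a paralogue in its own genome. Without ancient duplications, we would instead see the fungi sorted roughly once by taxonomy, with recent copies clustered near the tips.

Could FastTree's approximate search invent the groups? Its shortcuts mainly cost us accuracy on short internal branches, where competing arrangements have nearly equal likelihoods. Here we have supposed long branches separating comparatively tight groups, which is the easy case. To change the broad subfamilies, the search would have to miss splits supported by many columns. Another program might reorder the deepest branches or move a few stray sequences, but it should recover much the same memberships.

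Could alignment or trimming create or hide that signal? We would need whole groups misaligned, or most of the distinguishing columns discarded. A seed of 204 corrected sequences, fragment removal and a conserved catalytic fold make the first unlikely, while an entropy cut-off of 0.8 is permissive enough to keep plenty of variable sites. We may lose gappy loops, so we should return to the untrimmed alignment when comparing binding residues.

We should therefore expect a handful of well-supported fungal clades corresponding to paralogous subfamilies, each containing a broad mix of taxa. The same species will recur in several clades, and within each we should see a rough copy of the fungal species tree, with gaps from gene loss and clusters from later expansions. Where a duplication predates their split, ascomycetes and basidiomycetes can both appear in each resulting clade. Other eukaryotes will probably form their own groups, depending on the duplications' age. The order among the major clades may stay uncertain, but their membership should serve your comparison well.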